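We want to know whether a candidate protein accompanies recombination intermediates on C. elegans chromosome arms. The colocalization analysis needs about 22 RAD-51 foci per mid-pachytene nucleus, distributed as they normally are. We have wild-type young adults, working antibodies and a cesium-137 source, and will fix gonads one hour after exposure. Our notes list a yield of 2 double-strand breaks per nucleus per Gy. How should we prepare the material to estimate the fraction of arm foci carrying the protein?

Derive the dose from visible foci, because these are what you will score. A nucleus contains endogenous foci, B, plus induced foci that increase with dose, D:

F = B + kD.

Setting k to 2 assumes that every predicted break forms and carries RAD-51 at fixation. Only about a third as many foci appear. Whether fewer breaks form or some escape detection is unresolved, so k must come from counts.

Expect roughly 12 foci at 10 Gy and 25 at 30 Gy. Thus k ≈ 13/20, or about 0.7, and B ≈ 5. Rearranging gives:

D ≈ (F − 5)/0.7.

For 22 foci, start near 24 Gy. The break yield would suggest 11 Gy and deliver only about 13.

This line applies at roughly 10 to 30 Gy, and results across laboratories are mixed. Test 0, 10, 20, 30 and 45 Gy, interpolate, and confirm in another batch before scoring colocalization. Prefer a final dose of 30 Gy or less, since 60 Gy or more erases the arm bias your question depends on.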